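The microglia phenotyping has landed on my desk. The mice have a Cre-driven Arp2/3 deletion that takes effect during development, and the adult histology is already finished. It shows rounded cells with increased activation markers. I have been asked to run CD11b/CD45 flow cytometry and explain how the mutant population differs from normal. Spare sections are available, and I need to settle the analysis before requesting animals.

My first instinct is to expect more of both markers, but that comes from inflammation, and the histology cannot justify it. With this deletion, microglia can stay CD45-low while some retain CD11b and others become very dim. Above all, I must avoid making CD11b an entry requirement, or I could throw away the most changed cells.

I will begin with live CD45-positive singlets and dump CD3, CD19, Ly6C and Ly6G. I cannot require P2RY12 or TMEM119 either, since they may also drop. Next I will view the whole CD11b axis, with a fluorescence-minus-one sample marking background. If the CD45-low band separates, each population gets its own gate. For every mouse I need low/(low + high), plus CD45 and CD11b intensities per gate, because an overall median would hide the split.

The evidence for this pattern is thin, and a small CD45 rise remains possible, so I will measure against Cre-only animals. To rule out a dissociation artifact, I will score CD11b among IBA1-positive cells in the spare sections, after checking IBA1 against PU.1 in both genotypes.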